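In submicron laboratory micro-CT of delicate, moist tissue, an unshielded sample tube can give poorer images of the thinnest layers. In fixed early chick embryos stained with phosphotungstic acid and embedded in cocoa butter, scans without a reflective Mylar wrap can show softer edges, more collapse of thin membranes, and weaker signal from the single-cell endocardium than wrapped scans. Software drift correction realigns whole images and does not undo changes of shape.

The wrap probably helps by reflecting radiant heat from the X-ray source, which can move and deform the tissue. It also acts as a thin X-ray filter, which could explain some of the gain in signal and sharpness.

1. Start from the mount that works for these embryos: cocoa butter inside a 4 mm straw. The butter gives a smooth, uniform background.

2. Wrap three layers of aluminised Mylar, about 120 μm in total, around the outside of the straw. Set the exposure with the wrap in place.

3. Scan, and keep using reference-scan drift correction. On a Skyscan 1272 at 40–60 kV with no internal filter, this combination resolves the endocardium at 0.5–0.6 μm.

4. To check the benefit on your scanner, scan a spare specimen wrapped and unwrapped with identical settings, then reverse the order on another. Collapse from the first scan may persist into the second, so judge mainly by sharpness and signal. If wrapped is better both times, keep the wrap. If the second scan is always worse, suspect cumulative damage, which could hide a benefit.

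Expect a partial improvement. Even wrapped embryos show shrinkage and collapsed heart lumens, possibly from the staining solution's high osmolarity or from another preparation step. If you need the heart's shape, take it from confocal images made before micro-CT preparation. Don't assume that the wrap's benefit carries over to other tissues or mounting media, already filtered beams, or short, coarse scans.

The usual rigid mount and realignment remain right when the specimen only shifts slightly without changing shape, or when unwrapped scans already resolve the layers you need and match an independent reference. Collapse that is present before scanning comes from preparation, and no wrap will reverse it.

When you need single-cell layers from a submicron scan of fragile tissue, start with three layers of Mylar plus drift correction, and drop the wrap if unwrapped scans are just as good in both orders.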